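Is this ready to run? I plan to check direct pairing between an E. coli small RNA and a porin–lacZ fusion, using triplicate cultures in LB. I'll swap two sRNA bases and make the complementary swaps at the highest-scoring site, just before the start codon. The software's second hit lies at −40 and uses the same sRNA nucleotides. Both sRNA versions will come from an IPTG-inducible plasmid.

Best answer: Look at how much your one swap might disturb. An intervention aimed at one function often takes out others that rely on the same component. Shuffling connection strengths in a simulated neural network is a loose analogy: it erases learned wiring, but probably destabilises activity too, so the failure is misread.

Your swap could disrupt pairing at −40 as well as near the start codon. If repression needs both, your rescue will fail and you'll wrongly call the regulation indirect.

So it isn't ready yet. A real site can fail a compensation test, and even stay responsive to wild-type sRNA, when the same bases pair elsewhere. Search the whole leader and early codons for further matches. Draw each duplex and mark the bases opposite your swaps. With two sites, build three mutant reporters: first site, second site and both. Run these and the original with empty vector and each sRNA before ruling out pairing.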